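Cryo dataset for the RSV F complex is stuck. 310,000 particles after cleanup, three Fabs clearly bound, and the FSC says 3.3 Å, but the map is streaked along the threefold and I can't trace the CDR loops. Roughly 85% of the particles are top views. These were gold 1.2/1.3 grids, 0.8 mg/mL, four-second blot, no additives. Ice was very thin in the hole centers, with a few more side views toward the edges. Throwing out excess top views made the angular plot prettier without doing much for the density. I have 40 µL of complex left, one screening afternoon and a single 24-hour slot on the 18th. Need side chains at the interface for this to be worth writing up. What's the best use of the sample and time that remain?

Plan on tilted collection, and use the afternoon to try for a better grid. Discarding top views can't supply the missing side views, and your 3.3 Å hides much worse resolution along the threefold.

1. Now, run 3DFSC and repick with Topaz trained on side views, which are easily missed.
2. Spend about 18 µL on six grids, two each with 0.005% LMNG, 0.01% amphipol A8-35, and no additive but a 2.5 to 3 second blot. Add surfactant from a 10× stock just before freezing. Your hole edges suggest thicker ice will help.
3. If surfactant empties the holes, concentrate the remainder two- to threefold and retry, or use graphene oxide if your facility handles it routinely.
4. Judge grids by live 2D classification of 50 to 100 movies, and save the best for the 18th.
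5. If roughly a third of the views are side or oblique, collect mostly untilted. Otherwise, collect at 40°, using your original grid condition if necessary. Use about 50 to 60 electrons per Å², and target the thinnest ice that still holds side views.

Process with patch CTF, merge with the old particles as a separate optics group, and refine per-particle defocus. If the CDRs remain soft, symmetry expand and locally refine one Fv with its epitope, masking out the flexible constant domains.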